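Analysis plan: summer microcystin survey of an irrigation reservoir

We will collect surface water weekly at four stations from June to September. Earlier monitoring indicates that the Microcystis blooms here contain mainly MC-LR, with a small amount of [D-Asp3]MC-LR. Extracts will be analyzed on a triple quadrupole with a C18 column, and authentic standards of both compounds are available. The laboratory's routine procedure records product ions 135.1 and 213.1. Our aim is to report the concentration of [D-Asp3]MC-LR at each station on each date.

We will quantify [D-Asp3]MC-LR on 981.5 → 539.3 and require 375.2 as qualifier. The routine ions are unsuitable because MC-LR may be accompanied by isomers missing an Adda backbone methyl. These dmAdda forms can coelute with our analyte and yield both routine ions, raising the result despite acceptable retention and ion ratio.

Every injection will also record 553.3, 361.2 and 585.3. Where these peak together beneath the analyte, we will flag probable dmAdda forms, keeping the assignment tentative because we have no standards for them.

Before sampling, we will validate the transitions and confirm separation from [Dha7]MC-LR, which shares our quantifier, taking MC-LR as its approximate retention marker. Quantitation limits will be set on the weaker selective ions, with longer dwell times if needed.

Because the extent of interference in this reservoir is unknown, we will calculate concentrations from 539.3, 375.2 and 135.1 in the field extracts. Agreement of the first two will support the result, while a higher third value will suggest hidden isomers. Samples measurable only on 135.1 will be reported as summed isomers.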